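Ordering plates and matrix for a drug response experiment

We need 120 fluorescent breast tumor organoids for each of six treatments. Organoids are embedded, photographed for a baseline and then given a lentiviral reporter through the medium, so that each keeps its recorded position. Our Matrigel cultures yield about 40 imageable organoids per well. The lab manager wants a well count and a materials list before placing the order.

1. Choose the matrix first, because it dominates the budget. Set Matrigel permits almost no transduction, so extra wells are a poor remedy. Order materials for 0.5 wt% alginate microgels, and mix the packed slurry 1:1 with Matrigel at 4 °C.
2. Seed near the surface, since deep organoids grow poorly. Set at 37 °C for 5–10 minutes before adding medium.
3. Assume a positive fraction of 0.8–0.9. Borrowing pure Matrigel's yield, or reasoning from bulk alginate's tight mesh, would inflate the order more than tenfold.
4. Calculate wells as organoids needed ÷ (imageable organoids per well × positive fraction). Here, 120 ÷ (40 × 0.8) rounds up to four per treatment, or 24 wells before controls and replicates.
5. Pilot dose and exposure with pure Matrigel, suspension-transduced and vector-free controls, because the evidence covers only one organoid type and reporter. Recalculate with your own organoid count and positive fraction.
6. Score labeled cells within organoids too, since a positive organoid may be only partly labeled.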